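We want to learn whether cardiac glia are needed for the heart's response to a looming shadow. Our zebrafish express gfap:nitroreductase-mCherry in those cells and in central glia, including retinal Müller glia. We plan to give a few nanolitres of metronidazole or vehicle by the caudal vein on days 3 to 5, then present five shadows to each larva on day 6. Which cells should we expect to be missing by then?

Your two tissues share a vulnerability but sit at different points along the delivery path. In that arrangement, total dose divided by total volume can be a poor guide, because the nearest tissue may be exposed before mixing is finished. Farther along, being reachable doesn't guarantee receiving enough to do harm.

Blood from your injection site passes through the heart before reaching the eye. If you went by average concentration, you would expect no ablation. If you went by metronidazole's entry into nervous tissue, you would expect a damaged retina and a useless visual assay. You might abandon the project on either ground.

In fact, this route can remove cardiac cells without detectably depleting the retina, adding a selectivity that the promoter doesn't have. An early concentrated pulse is probably responsible, though that is unmeasured. Expect clearly weaker cardiac mCherry and little change in the eye, but don't assume a particular percentage.

Partial retinal loss hasn't been ruled out, and your stimulus depends on vision. Use the lowest exposure that depletes the heart, and decide beforehand how much retinal loss you could accept. Estimate larvae per group as 16 × (standard deviation / that difference)², then see whether the confidence interval excludes it. Since the response also runs through the brain, inspect the glia there in the same larvae.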